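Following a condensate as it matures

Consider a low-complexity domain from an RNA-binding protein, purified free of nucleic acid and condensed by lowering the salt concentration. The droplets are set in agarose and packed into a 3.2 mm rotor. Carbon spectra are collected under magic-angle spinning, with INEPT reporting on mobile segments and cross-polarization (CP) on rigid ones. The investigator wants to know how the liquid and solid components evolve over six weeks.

Assign each signal its own expected curve, and allow INEPT to increase. CP can appear within hours and eventually level off. INEPT may fall slightly, then strengthen and sharpen even beyond the CP plateau. A decay fit would miss this behavior, whose probable cause is faster tumbling of the protein that remains liquid.

The governing approximation is area ∝ N × exp(−tH/T2H − tC/T2C). Here N is the mobile population, tH and tC are the total proton and carbon transfer delays, and T2H and T2C are the corresponding transverse relaxation times. Faster motion lengthens both relaxation times and can outweigh a shrinking N. Measure them and divide out the exponential before comparing populations.

Collect paired spectra from the moment of packing, densely for two days and periodically thereafter. Fit the initial slopes separately, and allow about 10% variation between sessions. Exclude proteolysis and dissolution with supernatant gels and microscopy of parallel samples.

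Findings vary between laboratories, so verify the pattern for each protein, particularly if its droplets may harden throughout.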